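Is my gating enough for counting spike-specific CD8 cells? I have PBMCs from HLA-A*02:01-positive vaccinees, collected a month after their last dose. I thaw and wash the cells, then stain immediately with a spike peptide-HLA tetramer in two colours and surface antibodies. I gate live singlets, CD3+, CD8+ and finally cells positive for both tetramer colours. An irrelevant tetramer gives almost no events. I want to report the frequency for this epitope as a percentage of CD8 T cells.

Yes, that gating is suitable. Extra lineage gates become essential when specificity is inferred from IFN-γ after roughly a day of peptide stimulation. In those cultures, cytokine from the true responders switches on MAIT, γδ and NK cells, producing a signal that survives both solvent subtraction and CD69 gating.

You stain straight after thawing and identify cells by receptor binding. There is no peptide culture in which that cascade could develop, and your readout does not depend on cytokine production. You can go ahead without adding MAIT or γδ exclusions.

Set the double-positive gate with help from your irrelevant tetramer, and apply it consistently across donors. Calculate 100 × double-positive CD8 events ÷ all live, single CD3+CD8+ events. Acquire as many cells as practical, since precision depends on the number of positives: 100 events carry a counting error of about 10%. Give the event counts alongside the percentages, and describe the result as specific for that epitope, since one tetramer covers only part of the spike response.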